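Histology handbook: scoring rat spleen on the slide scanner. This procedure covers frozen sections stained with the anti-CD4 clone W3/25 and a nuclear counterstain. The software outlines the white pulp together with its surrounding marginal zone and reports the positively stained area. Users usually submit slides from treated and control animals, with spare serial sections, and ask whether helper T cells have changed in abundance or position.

The stained area comes from every cell bearing CD4. In rats, unlike mice, that includes most marginal zone B cells, nearly half at about T-cell intensity. Scoring the whole outline as T cells therefore counts a broad band of B cells too.

1. Score the marginal zone separately and attribute its signal mainly to B cells, because a thinner or thicker ring need not involve T cells.
2. Assign periarteriolar staining mainly to T cells and red pulp staining mainly to macrophages and monocytes, since they dominate the signal there.
3. Expect largely blank follicles, because follicular B cells are unstained. This does not show that other B cells are negative.
4. Co-stain with IgM or HIS57 to confirm the identity of the ring.
5. Require CD3 or TCR co-staining before reporting T cells, because CD4 alone cannot establish lineage.
6. Try a second clone before treating the ring as background. Check it especially in old animals or unfamiliar strains, as the evidence is limited to young adults of a couple of strains.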